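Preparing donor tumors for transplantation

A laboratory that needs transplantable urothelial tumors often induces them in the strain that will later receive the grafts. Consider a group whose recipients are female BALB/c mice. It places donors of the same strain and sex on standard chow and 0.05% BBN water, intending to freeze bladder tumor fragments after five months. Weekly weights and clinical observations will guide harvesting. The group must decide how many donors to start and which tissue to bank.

The donor's strain and sex determine where to look. Under these conditions, most BALB/c females develop carcinoma of the renal pelvis or ureter by 17–20 weeks. Ten evaluable donors should provide eight or nine with upper tract cancer, but only about two with bladder cancer. A wasting donor with a clean bladder therefore probably carries an invasive tumor higher up.

For a bladder tumor bank, use C57BL/6 males and matching recipients. For an upper tract bank, keep the BALB/c females, harvest near week 17, and allow for losing roughly a third prematurely. Watch for weight loss, hunching and bloody urine within the first month. Hold the feed constant, since a purified diet can shift disease away from the upper tract.

Dissect the bladder, both kidneys and the full length of both ureters from every donor, including casualties. Section both sides regardless of appearance, and label banked fragments by their confirmed origin. Obtain normal tissue from untreated animals, because the side opposite a tumor also carries mutations.

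The expected yields are provisional and should be checked in a small local batch.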